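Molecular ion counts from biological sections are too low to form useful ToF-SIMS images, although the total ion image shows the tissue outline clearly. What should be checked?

Check the primary beam first. Monatomic ions fragment most biomolecules, so use Bi3+ or, better for intact lipids, gas clusters. Then consider these causes:

- The surface may be masked. Look for silicone (m/z 73, 147), OCT (peaks 44 apart) or salt. Try a light cluster sputter, or wash a fresh section in cold 150 mM ammonium formate for 30 seconds.
- Counts may be spread too thinly. If the summed spectrum has good peaks, bin 4 by 4 and add scans, staying below about 1e12 ions/cm² with bismuth.
- Charging broadens and weakens peaks, so check the flood gun and use conductive slides.

A lipid standard separates instrument faults from preparation problems, such as solvent extraction. If intact ions remain weak, image fragments such as m/z 184, or use MALDI.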